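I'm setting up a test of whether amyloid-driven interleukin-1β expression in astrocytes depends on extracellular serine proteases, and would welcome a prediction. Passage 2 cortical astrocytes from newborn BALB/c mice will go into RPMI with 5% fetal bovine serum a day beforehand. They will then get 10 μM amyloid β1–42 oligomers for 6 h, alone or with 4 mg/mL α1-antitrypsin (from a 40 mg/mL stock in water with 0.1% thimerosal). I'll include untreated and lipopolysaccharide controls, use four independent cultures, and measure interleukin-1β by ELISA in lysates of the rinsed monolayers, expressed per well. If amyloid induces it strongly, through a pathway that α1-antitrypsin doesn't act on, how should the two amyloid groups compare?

The thimerosal in your stock is the detail that matters. Reaching 4 mg/mL takes a tenfold dilution, leaving 0.01% thimerosal, roughly 250 μM, in the wells. This organomercurial damages cultured cells at low micromolar concentrations, and the thiols in 5% serum and the antitrypsin itself are too few to neutralize that much. Antitrypsin alone is an unlikely source of toxicity, since 4 mg/mL is about what plasma reaches during inflammation.

Over 6 h, I would expect the preservative to shut down protein synthesis and kill or detach much of the monolayer. Rinsing then removes dead cells and leaked cytokine. The amyloid plus antitrypsin wells should therefore contain far less interleukin-1β than amyloid alone, possibly at or below untreated levels, even though the pathway is insensitive to the inhibitor. All four cultures would reproduce this false protease dependence, and normalizing to protein would not rescue it.

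Use preservative-free antitrypsin in medium or saline, or thoroughly buffer-exchange the stock. Include matched vehicle and antitrypsin-only wells, and check viability. The two amyloid groups should then be similar.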